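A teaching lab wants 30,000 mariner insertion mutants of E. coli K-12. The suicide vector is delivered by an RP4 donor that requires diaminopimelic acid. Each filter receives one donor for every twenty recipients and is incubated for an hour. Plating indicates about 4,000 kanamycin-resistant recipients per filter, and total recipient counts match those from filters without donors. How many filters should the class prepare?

Start from how a colony arises. Of R recipients present without donors, a fraction s survives mating, and a fraction f of those survivors acquires an insertion. The yield per filter is therefore Y = R × s × f.

When donors greatly outnumber recipients, s can collapse. Ordinary suicide vectors lack entry exclusion, so each recipient can be mated repeatedly until it dies. That situation calls for expressing the exclusion gene trbK from the delivered DNA.

Here, recipients outnumber donors twenty to one, and the donor-free counts show that s is about 1. The expression reduces to Y = R × f, leaving no loss for trbK to recover. Keep the vector and scale up normally.

Separate filters contribute independently, so n filters give nY mutants. Thus n = 30,000 / 4,000 = 7.5, which rounds up to eight. Prepare ten under the same conditions to allow for handling losses and duplicates. Select on kanamycin without diaminopimelic acid, pool the colonies, and sequence insertion junctions to confirm the number of distinct mutants.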